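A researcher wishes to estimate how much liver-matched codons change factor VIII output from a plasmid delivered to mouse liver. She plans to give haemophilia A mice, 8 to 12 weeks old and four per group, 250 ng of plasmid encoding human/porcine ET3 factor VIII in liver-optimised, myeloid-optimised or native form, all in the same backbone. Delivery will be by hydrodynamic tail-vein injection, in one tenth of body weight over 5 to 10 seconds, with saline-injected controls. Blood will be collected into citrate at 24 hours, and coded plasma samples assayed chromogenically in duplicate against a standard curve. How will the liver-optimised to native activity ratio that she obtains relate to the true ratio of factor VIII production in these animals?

I picture a hepatocyte receiving this injection. Within seconds it is stretched and briefly permeabilised, and plasmid enters. It reseals within minutes, begins expressing within hours, and by the next day has largely recovered, while the extra circulating fluid has been cleared. Some cells are injured, but that experience is the same whichever coding sequence arrives.

Next I follow the protein. All three constructs encode the same ET3, so secreted molecules should bind von Willebrand factor, clear from plasma and respond in the chromogenic assay alike. Any mismatch between ET3 and the standard should therefore divide out, provided the samples are diluted into the working range. Could the better construct overwhelm folding and secretion? Factor VIII can do that, but 250 ng is a very small hydrodynamic dose and ET3 is efficiently secreted, so I don't expect serious compression.

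My remaining question is whether 24 hours catches the constructs at different stages. Factor VIII survives for hours in mouse plasma, so the sample reflects production over much of the preceding day. To distort a severalfold difference badly, one construct would have to start or shut down many hours before the other. With the same promoter, backbone and delivery, that seems unlikely. Differences in message stability are part of the codon effect she wants, while differential silencing over days or weeks is a separate question. Neutralising antibodies will not have developed yet.

I therefore expect her activity ratio to be a fair estimate of the true ratio of secreted factor VIII production over that first day, probably favouring the liver-optimised construct, with no substantial systematic inflation or compression. She needs the native readings to sit clearly above the saline background, and injection variability will limit precision, but the design answers her question.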